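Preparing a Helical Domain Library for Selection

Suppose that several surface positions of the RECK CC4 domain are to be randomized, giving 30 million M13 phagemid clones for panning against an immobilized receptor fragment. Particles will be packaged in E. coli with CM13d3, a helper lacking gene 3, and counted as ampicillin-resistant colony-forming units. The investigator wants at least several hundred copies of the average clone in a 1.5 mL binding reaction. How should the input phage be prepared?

The customary approach is to superinfect an F-positive strain after piloting the procedure on the parent scaffold, but that pilot greatly overstates what a CC4 library will yield. With CM13d3, wild-type CC4 and empty vector produce well, whereas randomized CC4 pools give titers several orders of magnitude lower. A thousandfold shortfall would turn an intended 500 copies per clone into less than one.

The remedy is to electroporate the library into F-negative DH5alpha in which CM13d3 is already resident. This brings production back to the parent's level, roughly 10^10 to 10^11 colony-forming units per mL. It may work by preventing harmful variants from reinfecting producer cells through F pili, or the strain or resident helper may make poorly folded fusions easier to tolerate. Strain and helper should therefore be adopted together.

Begin by cloning the library in helper-free TG1 and purifying the pooled plasmid. Electroporate this DNA into the helper-carrying DH5alpha, let the cells recover, and plate a small sample to count transformants. This transfer sets how much diversity survives. With T transformants and N equally abundant clones, the fraction retained is 1 − exp(−T/N), so keeping about 95% requires 3N, or 90 million here.

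Grow the recovered cells overnight at 32°C in a non-baffled flask containing 50 µg/mL ampicillin and 70 µg/mL kanamycin. Remove the cells by centrifugation, infect TG1 with dilutions of the supernatant, and count colonies on ampicillin.

Mean copy number is the library's own titer multiplied by the input volume and divided by N. At the expected yield, 1.5 mL holds about 500 to 5,000 copies per clone, so the supernatant can be buffered, blocked and panned without concentration. Afterward, recover the bound phagemids by infecting TG1, purify their DNA, and electroporate it into fresh helper-carrying DH5alpha to make the second-round input.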